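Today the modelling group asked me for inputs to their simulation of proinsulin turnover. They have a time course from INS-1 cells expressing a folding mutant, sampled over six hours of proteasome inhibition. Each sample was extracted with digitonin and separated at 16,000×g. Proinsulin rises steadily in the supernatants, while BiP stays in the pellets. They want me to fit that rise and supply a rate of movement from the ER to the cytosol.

Before fitting anything, I need to know what is rising. Proinsulin can leave the ER in small vesicles that this spin will not bring down, and BiP would not reveal them. Every point is just a ceiling on extracted free proinsulin. If the vesicle pool changes with time, the slope is wrong too, so I cannot subtract a constant.

I will repeat the series, retaining each first pellet and a little supernatant, and take the remainder to 100,000×g for 30 minutes at 4°C. ERGIC-53 should leave the supernatant while Hsp90 stays. I will also challenge both supernatants with trypsin at 0.3 mg/ml for one hour at 4°C. Anything that survives unless I add Triton X-100 is enclosed.

For each time, I will put the fractions on a per-cell basis and compute the high-speed supernatant over itself plus both pellets. Those are the values to fit, once I have checked signal peptide cleavage as evidence of ER entry. I must tell the modellers that the result describes soluble accumulation under inhibition and does not measure normal flux.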